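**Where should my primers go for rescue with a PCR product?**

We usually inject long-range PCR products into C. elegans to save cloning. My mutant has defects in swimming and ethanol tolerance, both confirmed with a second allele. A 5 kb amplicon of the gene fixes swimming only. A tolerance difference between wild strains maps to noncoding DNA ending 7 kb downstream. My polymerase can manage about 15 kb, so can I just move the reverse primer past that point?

**Accepted answer**

That may still leave you short. Mapping finds where strains vary, while essential elements common to both can lie much farther out, upstream included. Start with roughly 25–40 kb on each side. Since that far exceeds one amplicon, co-inject overlapping fosmids, which can recombine in the array, at about 10 ng/µL each plus a marker. Compare ethanol tolerance against single-fosmid, original-amplicon and marker-only lines. Once you have rescue, trim from either end and let that determine your primer positions. These distances come from one locus, so yours may need less.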